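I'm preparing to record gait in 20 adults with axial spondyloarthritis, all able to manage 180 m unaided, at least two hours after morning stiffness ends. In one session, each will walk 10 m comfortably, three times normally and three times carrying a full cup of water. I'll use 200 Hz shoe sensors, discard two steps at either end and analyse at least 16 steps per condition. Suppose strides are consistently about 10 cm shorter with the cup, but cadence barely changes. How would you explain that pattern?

I'd read it as a cautious adaptation to carrying the cup: people slow down by shortening their strides while keeping their usual rhythm. Speed is stride length times stride frequency, so losing 10 cm from a stride of roughly 1.3 m means walking about 8% slower.

That makes mechanical sense. Shorter strides reduce the body's rise and fall and the jolt at heel strike, so less motion reaches the water. The carrying arm also stops swinging, and some attention goes to watching the cup. A stiff spine may make it harder to absorb movement through the trunk, although you'd need a comparison group to say that any of this is particular to spondyloarthritis.

Could repetition do it, if the cup trials come last? Six walks total only 60 m at a comfortable pace, a third of what everyone can manage, and you're testing well after morning stiffness has ended. Fatigue or pain might affect an individual, but a consistent 10 cm loss across the group is implausible from so little walking. Familiarisation usually lengthens strides slightly, which would work against your finding in that order. Dropping the end steps also removes most of the starting and stopping.

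So I'd report the paired stride-length difference with its confidence interval, alongside speed and cadence, as the cost of the carrying task, paid mainly in stride length.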